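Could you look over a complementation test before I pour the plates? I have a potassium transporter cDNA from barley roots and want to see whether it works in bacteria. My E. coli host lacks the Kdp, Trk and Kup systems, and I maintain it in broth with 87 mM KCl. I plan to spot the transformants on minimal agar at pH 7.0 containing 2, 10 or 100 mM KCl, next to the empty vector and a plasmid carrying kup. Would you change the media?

I would keep them. KCl is worth dropping altogether when you test K⁺/H⁺ antiport by alkaline rescue of a nhaA nhaB chaA mutant, because it lets that host grow unaided at pH 8.0. Your strain lacks potassium uptake systems, and your plates are neutral. Protection against alkali does not enter into it, and the cells need plentiful potassium for routine growth.

Grow the starters in your usual broth. Wash them in minimal medium without potassium to prevent carryover, adjust them to equal OD600 and spot tenfold dilutions on all three plates. Keep the antibiotic and any inducer constant, and photograph the plates at matching times over two or three days.

All strains should grow at 100 mM, which checks viability and shows whether expression is toxic. Then look at a lower concentration where kup supports growth and the empty vector does not. If the barley clone grows there across independent transformants, you have evidence of potassium uptake. If it fails, check expression before calling it inactive, since plant membrane proteins are sometimes poorly made in bacteria.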